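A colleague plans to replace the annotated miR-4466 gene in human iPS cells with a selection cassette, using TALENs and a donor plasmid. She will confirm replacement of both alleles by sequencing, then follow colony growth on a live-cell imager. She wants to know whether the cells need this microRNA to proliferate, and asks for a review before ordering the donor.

The plan needs a measurement of mature miR-4466. Besides its chromosome 6 gene, this microRNA matches transcribed ribosomal repeats that hg38 largely omits. Whether those supply mature RNA is unproven, and laboratories' results differ: miR-1275 has such matches too, yet deleting its annotated gene abolishes its RT-qPCR signal in MCF-7 cells.

Search the complete hs1 assembly for candidate sources. Then compare parental cells and at least two confirmed clones by RT-qPCR, including a spike-in and a blank. Interpret growth as a null phenotype only if a clear parental signal drops to blank in the clones.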